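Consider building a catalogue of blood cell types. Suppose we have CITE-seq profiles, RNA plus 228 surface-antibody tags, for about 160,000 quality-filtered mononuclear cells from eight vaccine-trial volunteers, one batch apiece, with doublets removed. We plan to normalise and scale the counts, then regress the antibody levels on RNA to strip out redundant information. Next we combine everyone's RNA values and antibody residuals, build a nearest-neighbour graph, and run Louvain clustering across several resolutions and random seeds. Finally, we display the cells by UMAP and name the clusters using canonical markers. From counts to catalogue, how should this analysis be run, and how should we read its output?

Imagine that your catalogue turns out wrong even though the clusters were stable across seeds and resolutions and all carried sensible markers. The likeliest explanation is that several supposed subtypes were one cell type from different volunteers. Batch differences are reproducible, so stability checks reward them, and one donor's monocytes still express monocyte markers. Nothing in your plan explicitly removes these differences before building the graph. They are unlikely to outweigh the distinction between B cells and monocytes, but they need only rival the small differences between memory T cell subsets. Ordinary variation in staining and donor expression can readily do that.

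The regression probably makes this worse. Subtracting what RNA predicts leaves some useful protein information, but also antibody background, staining differences and counting noise. Many of your 228 tags will be mostly background on any given cell, and rescaling their residuals would give that background substantial weight. You would be removing the signal on which both measurements agree while keeping much of the technical variation.

As written, I would expect recognisable major lineages with spurious donor-specific subdivisions. Normalise RNA and antibodies separately, using a centred log-ratio or background-based method for the tags. Reduce each by PCA and integrate across donors, for example with Harmony. Replace the residual step with a weighted nearest-neighbour graph of both modalities, then run Louvain. Compare each cluster's donor composition before and after integration, and check that its defining markers separate cells within individual donors. Name clusters from normalised, unregressed RNA and protein, using UMAP only for display. Accept populations that recur in several volunteers, and keep single-donor clusters provisional. Because donor and batch coincide, deciding whether those are biological or technical requires rerunning samples together in a shared batch.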